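Glance at a top TransRate score and you might think you had the best reconstruction of an organism's transcripts. But another score, RSEM-EVAL, orders the candidates almost in reverse. One rewards correctness and forgives fragments, while the other rewards completeness and forgives duplicates. A test chosen at the outset can largely decide who wins.

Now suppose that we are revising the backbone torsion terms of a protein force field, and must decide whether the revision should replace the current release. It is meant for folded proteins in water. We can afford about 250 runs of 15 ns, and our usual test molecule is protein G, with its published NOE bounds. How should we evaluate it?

We too are choosing a test, and no amount of repetition within it will show how another would have voted. Our versions correspond to the assemblies, and NOE violation to the lone score. We also have a second choice, the protein, whose influence can exceed that of the revision. Spend everything on protein G, and tiny error bars could persuade us to release something worse.

So spend it on forty proteins, with three runs per version. Two precautions come from NMR itself: pool the three before calculating violations, since NOEs are ensemble averages, and examine the worst violations for a misassigned residue. Score hydrogen bonds, J-couplings and secondary structure alongside. Fit mixed-effects models, treating version as fixed and protein as random, and put the losses in the release notes beside the gains.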